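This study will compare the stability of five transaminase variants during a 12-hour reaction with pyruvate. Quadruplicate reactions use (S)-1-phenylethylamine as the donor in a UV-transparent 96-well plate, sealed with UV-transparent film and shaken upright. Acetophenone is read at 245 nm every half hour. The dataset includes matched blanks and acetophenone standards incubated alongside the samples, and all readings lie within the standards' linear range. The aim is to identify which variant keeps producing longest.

The upright readings will be analyzed as collected. Shaking a plate inverted and reading through one retained adhesive film is needed when the donor is 2-(4-nitrophenyl)ethan-1-amine, whose red precipitate otherwise makes an opaque suspension. Here the donor yields acetophenone, which stays dissolved at assay concentrations, so there is no solid to collect. We will fit a line to the standards and calculate product as (blank-corrected absorbance − intercept) / slope. Replicate means and standard deviations will be plotted against time, and variants will be compared across their complete curves.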